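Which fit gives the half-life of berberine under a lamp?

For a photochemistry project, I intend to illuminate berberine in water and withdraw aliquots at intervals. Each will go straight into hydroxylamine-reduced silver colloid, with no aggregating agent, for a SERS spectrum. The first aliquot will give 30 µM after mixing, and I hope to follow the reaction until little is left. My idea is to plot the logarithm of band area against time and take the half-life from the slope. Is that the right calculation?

Convert each aliquot to a concentration first, by making closely spaced dilutions and adding each to fresh colloid in the same proportion. Berberine's signal here is on a low plateau at 10–100 µM and peaks near 1 µM. Starting from 30 µM, real decay could look like a lag followed by growth, so log area would give a false rate.

Map the response with standards at 0.1, 0.5, 1, 5, 10 and 100 µM, adding points below the maximum for calibration. Use one batch, one resolved band and equal times after mixing. The curve is not established with photoproducts present, so also scan berberine added to a well-bleached solution.

If an aliquot's signal falls steadily from the first dilution, calibrate there. If it rises or stays level, map onward through the peak and read from the dilute side. Avoid one big dilution, which can hide the peak.

Correct for dilution and plot ln(concentration) against time. If that plot is straight, with slope −k, report the half-life as ln(2)/k.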